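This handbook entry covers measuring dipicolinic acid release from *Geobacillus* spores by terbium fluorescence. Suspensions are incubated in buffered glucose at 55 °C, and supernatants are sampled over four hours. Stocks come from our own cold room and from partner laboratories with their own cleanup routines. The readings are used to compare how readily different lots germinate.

1. Establish how each lot was purified. Heating every lot alike is risky, because ethanol followed by standard heat activation can virtually stop germination in sugar.
2. Give ethanol-purified lots four water washes and no heat activation, since ethanol has already activated them.
3. Heat lots washed only in water at 100 °C for 30 minutes, then ice them, since washing does not activate them.
4. Compare lots activated the same way, so that preparation does not confound the ranking.
5. Test new strains with neither treatment, each alone and ethanol then heat, because the evidence is narrow.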